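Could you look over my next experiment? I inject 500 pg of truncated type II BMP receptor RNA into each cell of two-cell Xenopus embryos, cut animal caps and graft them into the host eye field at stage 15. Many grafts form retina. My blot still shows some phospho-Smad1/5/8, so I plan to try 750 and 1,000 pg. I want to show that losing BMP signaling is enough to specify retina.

Go down in dose, and add phospho-Smad2 to the blot. This receptor can suppress Activin/Nodal signaling while BMP is only partly blocked. Losing both favors retina, so your grafts may overstate BMP's role.

Inject 0, 30, 60, 125, 250 and 500 pg per cell in three clutches. At stage 15, blot 20–75 µg of protein, prepared with phosphatase inhibitors, for both phospho-Smads, both total Smads and a loading control. Divide each phospho-Smad/loading ratio by its matched control ratio, checking that the totals hold steady.

Take the strongest BMP inhibition that leaves phospho-Smad2 within control variation, even if plenty of BMP activity remains. There may be no such dose, in which case change reagents or report dual inhibition. Then graft four groups: control, receptor, the Activin/Nodal inhibitor SB431542 at 100 µM, and both.

Labs disagree on these effects, so let your own blots decide. Should you move beyond frog caps, compare retina formation with and without Activin/Nodal inhibition first, because sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.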